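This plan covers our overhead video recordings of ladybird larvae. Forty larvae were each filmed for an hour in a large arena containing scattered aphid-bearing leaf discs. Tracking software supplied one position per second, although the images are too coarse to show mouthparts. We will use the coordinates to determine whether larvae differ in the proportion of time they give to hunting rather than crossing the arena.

A larva may turn tightly on a disc and also loop widely around it. A hidden Markov model allowing one kind of search can score those loops as transit, making wide searchers appear to hunt less. We will test for this before comparing individuals.

Motionless periods and tracking failures will be assigned to separate known states. Pooling all larvae, we will fit one model with search and transit, and another with focused search, broad search and transit, ordered by increasing speed and straightness. Each will use gamma steps, zero-mean wrapped Cauchy turns and about 25 random initialisations.

Both classifications will be overlaid on the paths. We will accept broad search if it captures coherent winding stretches and restricts transit to rapid, direct crossings. Otherwise, two states will stand. BIC will be advisory because it often favours extra states. Transition probabilities will show whether broad search links the other two.

We will report focused, broad and total search per larva and check whether individual differences hold under both models. Hunting will remain a putative label until checked with close-up video.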